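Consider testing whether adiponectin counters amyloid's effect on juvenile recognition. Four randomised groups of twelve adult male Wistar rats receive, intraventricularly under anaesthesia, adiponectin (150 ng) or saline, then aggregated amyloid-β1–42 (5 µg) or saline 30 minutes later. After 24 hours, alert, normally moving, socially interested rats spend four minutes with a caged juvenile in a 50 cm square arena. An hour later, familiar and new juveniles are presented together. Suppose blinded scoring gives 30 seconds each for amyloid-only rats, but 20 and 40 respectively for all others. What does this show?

Your final number depends on a chain of events: the adult approaches the juvenile, takes in its scent, stores that identity for an hour and then divides its attention between two animals. It helps to ask where amyloid could break that chain.

The first possibility is that the injections impair movement or interest. To explain the result, that impairment would have to limit investigation, yet your rats are alert, mobile and sociable, and every group investigates for 60 seconds in total. No time has been lost to inactivity. The amyloid-only rats simply give the newcomer half of it, while the others give it two thirds. A motor explanation does not hold up.

Next, the memory might fade naturally, since an hour is a substantial delay after one brief encounter, particularly a day after anaesthesia. But your saline controls had the same procedure and still prefer the newcomer two to one. Enough information therefore gets through the cage and survives the delay under these conditions.

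Finally, identity could be lost at perception, before it is ever stored. A rat that cannot tell two juveniles' scents apart would divide its time just like one that has forgotten, and normal social interest does not separate those cases. Both are failures of juvenile recognition, so this limits the mechanism you can name without undermining the comparison. A test with almost no delay would help if you wanted to claim an effect on retention specifically.

Your result shows that amyloid abolished the preference indicating juvenile recognition at one hour, and that adiponectin pretreatment preserved it at the control level without increasing it when given alone. Adiponectin therefore counters amyloid's acute effect in this task. Because it was given first, describe this as prevention of the deficit.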